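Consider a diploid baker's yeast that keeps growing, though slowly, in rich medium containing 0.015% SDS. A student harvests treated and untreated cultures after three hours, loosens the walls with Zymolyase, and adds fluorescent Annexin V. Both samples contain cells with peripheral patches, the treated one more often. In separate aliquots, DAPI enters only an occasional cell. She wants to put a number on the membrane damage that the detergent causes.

The usual calculation counts all patched cells and subtracts the untreated percentage, but this mixes wounds with bud scars, which expose phosphatidylserine without any stress. A scarred mother that acquires a wound adds nothing to the difference, and slower growth may change how many mothers there are.

The student should instead follow Annexin V with Calcofluor white and image through each cell. A patch on a chitin ring belongs to a scar and is ignored. A patch on a chitin spot is counted, since chitin also builds up at wounds. Her measure is 100 × (cells with a patch outside scars) / (cells scored), with lysed or evenly stained cells listed separately. Scar staining is not widely documented, so she should verify that untreated patches mostly sit on rings.

Her sparse DAPI staining probably reflects fast, calcium-dependent repair. She should incubate undigested cells with DAPI for 15 minutes in plain medium, SDS, 20 mM EGTA, and SDS plus EGTA. Severalfold higher uptake confined to the combination supports transient wounds, though possible sensitization by EGTA prevents an exact rate.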